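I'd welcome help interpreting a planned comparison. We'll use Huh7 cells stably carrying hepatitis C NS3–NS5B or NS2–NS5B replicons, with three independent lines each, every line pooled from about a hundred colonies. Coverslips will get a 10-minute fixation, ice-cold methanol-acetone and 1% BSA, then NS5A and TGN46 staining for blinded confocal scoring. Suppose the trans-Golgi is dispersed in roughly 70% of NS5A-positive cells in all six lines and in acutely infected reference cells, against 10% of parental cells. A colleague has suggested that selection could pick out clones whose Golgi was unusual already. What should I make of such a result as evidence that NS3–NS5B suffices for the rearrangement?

Your colleague's explanation would carry weight for a single clone, but each of your lines pools about a hundred founders. Chance sampling from a population with 10% dispersed Golgi will not give 70% in six independent pools, even allowing for some colonies outgrowing others. Selection would have to favour, strongly and repeatedly, cells with a heritably dispersed Golgi. Replicon selection can enrich for permissive cells, but your acutely infected cells show the same change at the same frequency without any drug selection or colony outgrowth. Viral protein expression explains both observations simply, so I would set pre-existing oddity aside.

The rest of the comparison is straightforward. Parental cells receive the same fixation and staining, so processing cannot account for a sevenfold difference, and the scoring is blind. The NS3–NS5B lines lack core, E1, E2, p7 and NS2, yet match the infected reference. Adding NS2 gives no further increase in the proportion of cells affected.

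I would take the result as good evidence that NS3–NS5B, expressed from a replicating RNA, suffices to disperse the trans-Golgi in Huh7 cells, with no requirement for NS2, p7 or the structural proteins.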